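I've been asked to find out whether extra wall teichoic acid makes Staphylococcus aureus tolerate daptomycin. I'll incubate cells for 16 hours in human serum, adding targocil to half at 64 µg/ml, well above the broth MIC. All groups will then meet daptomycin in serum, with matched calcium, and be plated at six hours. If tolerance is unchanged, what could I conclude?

People will ask about daptomycin binding to serum proteins, but every group is challenged in serum, so that is matched.

What bothers me is that my confidence in the inhibitor comes from a setting I won't be using. Living things often give way under artificial conditions to something they can withstand in their usual surroundings. Some wheat lines fail against bunt fungus after prolonged chilling and a spell under glass, probably because of the cold, yet resist it outdoors.

My broth MIC could be the equivalent of that indoor verdict. If the cells keep accumulating polymer in serum, I would dismiss it without having tested it. Steady counts wouldn't reassure me, since these cells don't multiply anyway.

In fact, even 128 µg/ml targocil leaves D-alanylated teichoic acid above broth levels in serum. Nobody knows why. So unchanged tolerance would allow almost no conclusion about the polymer.

I'll use the two inhibitors of the first enzyme, TarO, that do prevent the rise: tarocin A1 at 64 µg/ml and, separately, tunicamycin at 128 µg/ml. After checking viability, I'll run extracts from equal cell numbers on alcian blue gels and assay their D-alanine. If both drugs hold both readouts at broth levels and tolerance persists, I can say that the increase is unnecessary for it.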